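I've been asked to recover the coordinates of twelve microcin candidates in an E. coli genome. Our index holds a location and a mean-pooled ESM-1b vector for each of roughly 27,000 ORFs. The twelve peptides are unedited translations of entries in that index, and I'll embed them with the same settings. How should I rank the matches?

Picking short peptides out of a whole genome makes me think about what the score ignores. A comparison of direction alone can let unrelated entries overtake a distant relative, perhaps because vector length carries useful information. With divergent microcins, cosine can miss the target with every query. Labs report mixed results, so for that job I'd check recovery of known members and start with Manhattan distance on unscaled vectors.

But that failure needs a target that differs enough from its query for something else to score higher. Mine are the very same peptides. Each will reproduce its stored vector, apart from rounding, and give a cosine of 1, the highest possible value.

I'll use ordinary cosine similarity, take the top match for each peptide, and copy out its coordinates, listing all locations if the gene is duplicated.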